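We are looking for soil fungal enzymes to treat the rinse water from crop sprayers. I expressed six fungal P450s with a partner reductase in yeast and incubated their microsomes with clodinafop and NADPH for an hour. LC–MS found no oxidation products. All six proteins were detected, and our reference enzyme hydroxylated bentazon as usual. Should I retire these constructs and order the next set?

Your reference reaction used bentazon, which leaves the clodinafop assay unvalidated despite confirmed expression. Some plant P450s oxidize clodinafop detectably in intact yeast but not in microsomes, while nicosulfuron can show the reverse. Whether your fungal enzymes behave likewise needs checking, so keep the constructs. Incubate induced cultures with clodinafop for 24 hours alongside empty-vector yeast, then search the supernatants by LC–MS for oxidized products above background. Add a known clodinafop oxidizer if possible, because negatives in either format remain provisional until a control converts that same compound.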